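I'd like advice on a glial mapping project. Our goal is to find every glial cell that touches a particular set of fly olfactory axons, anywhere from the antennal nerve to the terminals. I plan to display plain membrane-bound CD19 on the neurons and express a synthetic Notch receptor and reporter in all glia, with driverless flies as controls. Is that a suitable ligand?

Most people would begin with plain membrane CD19, and here that is right. Trouble arises when labeling is read as synaptic connectivity, since untargeted ligand, and sometimes overexpressed neurexin fusions, mark non-partners. Results with targeting domains vary between groups, so synaptic tracing calls for a local test against unconnected cells.

You want every contact, including those along the nerve. A glial cell that touches an axon without forming a synapse is a correct hit, and synaptic targeting could hide it. Use the untargeted ligand, compare with your driverless flies, and report labeled glia as contacting cells.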